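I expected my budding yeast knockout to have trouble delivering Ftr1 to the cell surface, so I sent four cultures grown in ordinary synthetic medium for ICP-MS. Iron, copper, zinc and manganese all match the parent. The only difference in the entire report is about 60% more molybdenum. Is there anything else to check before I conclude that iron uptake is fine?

Yes. Read that molybdenum as possible iron deficiency, including deficiency caused by inadequate copper delivery. In replete medium, broken high-affinity uptake can raise Mo while iron, copper, cobalt, manganese and zinc hold steady. Low Fe or Cu would also count, and some labs see them, but neither is required. Evidence for Mo alone is limited to one synthetic-medium screen, so run ftr1Δ beside your knockout. Test chelator sensitivity, iron-regulon induction and whether added iron or copper normalizes Mo. Mitochondrial dysfunction is the leading rival explanation, so also check glycerol growth with and without those supplements.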